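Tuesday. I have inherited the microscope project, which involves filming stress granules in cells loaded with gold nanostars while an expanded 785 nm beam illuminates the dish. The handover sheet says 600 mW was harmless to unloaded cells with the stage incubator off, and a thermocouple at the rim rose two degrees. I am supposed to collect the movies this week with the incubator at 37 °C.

My instinct says 39 °C is harmless, but that thermocouple cannot tell me how hot illuminated cells get. Starting warm could shrink their tolerance three- to fivefold, so I should assume 600 mW now injures them. That estimate has thin support and my optics differ, so I will measure it. Unloaded dishes get 0, 60, 120, 180, 240 and 300 mW at 37 °C for the full exposure. Next day I will compare viability and cell counts with the zero-power dishes, then repeat twice and film below the first decline.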